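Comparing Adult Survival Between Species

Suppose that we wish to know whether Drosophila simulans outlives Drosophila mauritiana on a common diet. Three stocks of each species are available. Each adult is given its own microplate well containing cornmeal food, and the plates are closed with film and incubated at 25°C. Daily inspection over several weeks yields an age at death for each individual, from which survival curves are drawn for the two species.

The decision that matters most is how long an animal stays in one plate. A week seems reasonable, since a lone fly barely dents its food. Yet moist food in a closed space gives rise to droplets, and these appear to be a greater threat than drying. Because stocks vary in their tolerance, an apparent species difference in ageing may really be a difference in surviving wet quarters. Bigger wells offer no remedy and may reduce survival late in life.

Dispense about 170 µL of food per well into 96-well plates, and seal only when it is cool and its surface is dry. Move every fly to a fresh plate each Monday, Wednesday and Friday, which improves survival in stocks that do poorly on a weekly schedule.

This advice rests on males of a few D. melanogaster strains, and condensation is the suspected cause rather than a proven one. Before adopting a longer interval, run both schedules beside ordinary vials for the whole assay, with every stock and sex. The most sensitive stock sets the schedule for all.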